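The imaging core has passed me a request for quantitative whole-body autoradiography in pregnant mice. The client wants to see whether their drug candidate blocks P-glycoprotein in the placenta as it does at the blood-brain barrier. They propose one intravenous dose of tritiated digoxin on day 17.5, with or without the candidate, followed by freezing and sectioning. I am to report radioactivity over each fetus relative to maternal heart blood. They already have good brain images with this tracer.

Changing the tracer to paclitaxel comes before everything else. The mouse placenta has two syncytial sheets, and P-gp occupies the apical membrane of the one nearer the fetus. Gap junctions connect their cytoplasms through pores about 1.4 nm wide. Digoxin is about 1.3 nm across and crosses membranes slowly, so it apparently travels through the pores and misses the pump. Lipophilic paclitaxel, at 1.6 nm, should take the membrane route. With digoxin I could get a bright brain and an almost unchanged fetus even if both barriers were fully inhibited.

How much contrast can I expect? The fold change is R/[1 + a(R − 1)], where R is the steady-state knockout-to-wild-type plasma effect and a is the fraction of activity left. At this age, three-quarters inhibition should nearly triple the paclitaxel ratio but add only about a quarter to digoxin's.

The dosing needs changing too, since a bolus reflects transfer rate. I will start at 3 µg/h subcutaneously for 48 hours and confirm a plateau. Whole-fetus images include labelled metabolites and the influence of the fetus's own P-gp, so companion dams must supply fetal and maternal plasma for measuring parent drug. Control fetal levels will be a few percent of maternal at most, and I want quantification down to 0.2 ng/mL.

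Images cannot distinguish bound from free drug. I will run equilibrium dialysis on both plasmas in each arm, then multiply the total ratio by fetal unbound fraction over maternal unbound fraction. Matings must be tightly timed because fetal albumin is climbing steeply.

Finally, I will request a knockout or reference inhibitor arm, plus labyrinth MDR1A and MDR1B measurements, since an unbound ratio below one can occur without P-gp. That arm also checks my tracer choice, as the junctional explanation has not been tested by blocking the channels. My report will apply to mice only, because humans have one syncytial layer.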